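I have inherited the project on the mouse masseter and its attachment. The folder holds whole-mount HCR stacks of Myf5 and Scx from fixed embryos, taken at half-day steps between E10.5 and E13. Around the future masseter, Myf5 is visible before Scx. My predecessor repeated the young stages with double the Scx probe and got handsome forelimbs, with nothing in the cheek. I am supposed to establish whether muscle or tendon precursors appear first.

I should date both genes by HCR on fresh-frozen sections before claiming any order. Weak facial Scx can escape detection in a fixed whole embryo, which alone could make muscle look earlier. The doubled probe and the good forelimbs do not establish that the cheek was empty.

My priority is therefore the ages currently scored as Scx-negative. I will dissect in cold RNase-free PBS, stage by morphology, and freeze each head in OCT without fixing it. Serial 16 µm sections through the cheek should catch even a small domain. The slides get 15 minutes in cold 4% paraformaldehyde, an ethanol series, and both probe sets, with Scx in my cleanest channel.

I will count a stage as positive when several embryos exceed their neighboring no-probe sections, and keep going younger until the signal disappears. If my youngest stage is positive, I can only write "at or before". If the genes arrive together, the order stays open. I cannot assume how large any delay is, since the evidence is slim. Calling these cells tendon will also take position and another marker.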